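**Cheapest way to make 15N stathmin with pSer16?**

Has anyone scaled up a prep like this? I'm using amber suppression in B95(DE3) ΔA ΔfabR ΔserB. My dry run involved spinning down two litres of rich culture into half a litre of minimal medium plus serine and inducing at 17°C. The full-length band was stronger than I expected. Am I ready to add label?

**Best answer:** Not yet, because that band could be mostly phosphate-free. Your strain is missing release factor 1, so under dense, cold conditions, near-cognate tRNAs often fill position 16 with ordinary amino acids without hurting yield.

Skip the spin. Seed complete labelled medium, such as Celtone complete, at 1:100, induce around OD600 0.6–0.8 and express at 37°C, approaching 25°C only if solubility suffers. Roughly 80–90% phosphorylation is a reasonable hope, though evidence across sites is thin. Try it unlabelled first, and judge by the proportion shifted on Phos-tag against plain stathmin.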